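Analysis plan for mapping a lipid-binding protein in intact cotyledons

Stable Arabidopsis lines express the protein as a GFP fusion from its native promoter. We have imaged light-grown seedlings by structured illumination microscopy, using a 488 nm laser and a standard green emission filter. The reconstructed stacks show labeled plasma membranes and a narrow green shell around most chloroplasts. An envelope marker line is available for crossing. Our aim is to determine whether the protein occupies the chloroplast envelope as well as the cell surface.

Most investigators would begin by measuring the shell's width and its overlap with the envelope marker. Neither measurement identifies the source of the light. Chloroplast autofluorescence can appear as a green shell, however distant chlorophyll's emission peak, and higher resolution does not remove it. We will therefore identify the emitter before assigning a membrane.

1. We will acquire, reconstruct and display images of wild-type cotyledons exactly as for the tagged lines, including power and gain. Evidence for the artifact is sparse and qualitative, so these controls will establish its brightness in our tissue.
2. Our primary test will be green-channel fluorescence lifetime imaging on a suitably equipped confocal. We will compare shells with chloroplast interiors and with labeled plasma membrane away from chloroplasts. We expect roughly 2–3 ns for GFP and shorter values for background, but the internal references will govern classification. If lifetime imaging is unavailable, we will use spectral unmixing with GFP and wild-type chloroplast references.
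3. We will scan excitation and emission wavelengths and reimage where GFP most exceeds background, starting near 482 nm excitation and 525–542 nm detection. Standard and optimized images will come from the same instrument.
4. We will verify that plasma membrane GFP remains bright. Shells that disappear while it persists, or that lack GFP's lifetime, will be classified as autofluorescence.
5. Only shells identified as GFP will proceed to marker comparison or immunogold labeling, to distinguish the envelope from adjacent membranes and cytosol. Envelope proteome listings will carry little weight, given possible contamination by plasma and vacuolar membranes.

Pending these tests, we will report plasma membrane localization and describe the shells as possible autofluorescence. A negative outcome will be worded as no detectable envelope GFP, since small amounts could escape detection. We will not infer lipid transfer or any other function from location alone.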